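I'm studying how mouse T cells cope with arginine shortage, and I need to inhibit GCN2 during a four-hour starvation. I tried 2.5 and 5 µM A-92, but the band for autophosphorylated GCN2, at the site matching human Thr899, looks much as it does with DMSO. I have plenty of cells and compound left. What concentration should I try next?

Your current doses may already work. A-92 can stop GCN2 from phosphorylating eIF2α while autophosphorylation persists, and excess drug can itself provoke eIF2α phosphorylation. Run vehicle and twofold dose steps in both fed and starved cells, then measure phospho-Ser51 relative to total eIF2α. Keep the smallest dose that prevents the starvation-induced increase without lifting the ratio in fed cells, even if phospho-GCN2 stays dark. Not every lab sees this separation, so check your result against starved T cells depleted of GCN2.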